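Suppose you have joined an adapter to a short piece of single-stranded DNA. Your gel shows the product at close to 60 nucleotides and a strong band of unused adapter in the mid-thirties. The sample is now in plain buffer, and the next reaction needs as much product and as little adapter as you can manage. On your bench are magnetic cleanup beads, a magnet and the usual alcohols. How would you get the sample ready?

Most people would add beads and a generous splash of isopropanol, expect both strands to stick reasonably well, and then cut the product from a gel. But short strands need more alcohol than you might think. At 7.5% PEG, half recovery takes about 39% isopropanol for 58 nucleotides, 48% for 37 and 53% for 30.

That gap lets the beads do the separating. Choose 41%, and you should keep around four-fifths of your product but only about a tenth of the adapter. Go lower for purity or higher for yield.

To set it up, subtract the isopropanol fraction, here 0.41, from 0.625. Divide your sample volume by the answer to get the final volume. Make 37.5% of that volume bead suspension, supplied in 20% PEG and 2.5 M NaCl, and 41% pure isopropanol. Then keep what binds.

These figures are starting points, so try each strand alone at 38%, 41% and 44%, and check the mixture by electrophoresis. Lengths much less than 20 nucleotides apart will not separate cleanly.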